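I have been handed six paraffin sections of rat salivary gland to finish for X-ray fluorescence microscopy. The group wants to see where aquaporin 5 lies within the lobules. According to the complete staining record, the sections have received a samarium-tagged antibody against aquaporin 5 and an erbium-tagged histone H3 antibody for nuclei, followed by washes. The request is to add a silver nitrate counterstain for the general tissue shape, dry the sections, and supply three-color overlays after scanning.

Before I add silver, I need to think about what is already on the tissue. The combination that would stop me is silver nitrate after an iridium DNA intercalator. Those two can precipitate as flakes containing both metals, even with silver at 10 µM, which puts false objects into the nuclear map as well as the outline. On such sections I would leave silver out and assemble the outline from antibody channels.

Here the nuclei are marked by erbium on an H3 antibody, and the record lists no intercalator. There is no iridium to precipitate with the silver, so that incompatibility gives me no reason to change the request.

I will rinse in water, apply the silver nitrate as specified, rinse again and let the sections dry. On the first scan I will make my ordinary checks that the counterstain covers the gland and that the nuclei are distinct. Then I will build the overlays with silver for tissue shape, erbium for nuclei and samarium for aquaporin 5. All six can go ahead.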